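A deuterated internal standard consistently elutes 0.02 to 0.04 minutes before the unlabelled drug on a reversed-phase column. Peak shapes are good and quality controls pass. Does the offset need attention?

No, a small, consistent offset like this is normal. Deuterated compounds are slightly less retained on reversed-phase columns, and the gap tends to grow with the number of deuterium atoms. With good peaks and passing controls, carry on.

- Give the internal standard its own expected retention time, with an integration window that covers the whole peak.
- Record the usual offset in the method so that reviewers know it is expected.

It only matters if the two peaks experience different ion suppression, which is more likely when they are very narrow. If your validation covered several matrix lots, you have already checked that. Should a new matrix give biased results, compare analyte to internal standard ratios in spiked extracts and solvent. If they differ, improve the cleanup or use a carbon-13 labelled standard.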